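A sample that has not been stabilised goes on changing while it waits, so its original form dwindles and later forms accumulate.

Some purified proteins show this without any enzyme. Their single and paired forms exchange over days of refrigeration, and a fraction isolated as one form drifts into a blend. Crystallisation trials must therefore be set up straight after separation.

Mouse blood can change within hours. Its plasma arginine falls and ornithine climbs, probably because arginase remains active in the tube. Ice does not reliably prevent this, so the blood is spun at once and the plasma frozen.

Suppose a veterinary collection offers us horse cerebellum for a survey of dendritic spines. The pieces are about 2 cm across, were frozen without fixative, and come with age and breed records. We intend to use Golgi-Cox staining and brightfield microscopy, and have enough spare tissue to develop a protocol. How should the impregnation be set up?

The vulnerable interval is the one between thawing and stabilisation, because anything reactive is free to act until it ends. Here the changing material is the neuron, and the agents are the tissue's digestive enzymes. Suspect low cell and spine counts from a warm protocol, which could pass for a trait of horses.

Prompt handling alone won't rescue a stain that takes weeks, and the blood example warns that cooling cannot be taken on trust. It does help unfixed, previously frozen human brain, which self-digests during warm impregnation and shows about four times as many neurons near 0 °C as at room temperature. Test it for horse:

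1. Cut adjacent 3 mm slabs from one barely thawed piece.
2. Put one in chilled solution in ice water and the other at room temperature, both in darkness.
3. Renew solutions on days 1, 8, 15, 22 and 28, and finish on day 30.
4. Count neurons and spines at equal depths. If the cold slab has more, adopt ice water, accepting somewhat shorter visible dendrites.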